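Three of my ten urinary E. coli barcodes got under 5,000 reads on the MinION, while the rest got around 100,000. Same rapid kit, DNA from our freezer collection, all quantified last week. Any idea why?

Most likely those three extracts put less usable DNA into the barcoding reaction, either because the concentration was wrong or because something inhibited the transposase. Seven good barcodes largely clear the flow cell, adapter and loading.

I would consider these causes, in order:

1. The input was lower than you thought. NanoDrop counts RNA and free nucleotides, which can inflate readings severalfold, and thawed genomic DNA is often unevenly dissolved. Warm the tubes to 37°C, mix gently and remeasure with a Qubit dsDNA assay, then adjust to 200 ng in 10 µl for the V14 kit.
2. The extracts contain inhibitors. Freezer collections often mix extraction methods, and EDTA, guanidine, phenol or ethanol can all interfere. Check whether the three share a batch or buffer, and look for A260/230 below about 1.8. A 1× bead cleanup with elution in 10 mM Tris usually fixes this. Do it even with normal ratios if they were stored in a high-EDTA buffer. Qiagen EZ1 elution buffer may also inhibit above about 2 µl per reaction. For those extracts, use 2 µl topped up with water if that supplies roughly 125 ng or more, and otherwise bead-clean. These figures are uncertain, especially with V14, so include a cleaned aliquot under a spare barcode.
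3. The DNA has degraded. It can still quantify well, but small fragments are lost during cleanup or filtering. Short reads for those barcodes, or a low smear on a 0.8% gel, would mean re-extracting.
4. The barcode addition failed. The volume is tiny and easily missed, and wells can evaporate. Suspect this if the DNA passes every check, particularly if the three were neighbours, and spin everything down before repeating.

The quickest way to separate these is to compare read lengths by barcode, then put the three alongside one good extract on the Qubit, NanoDrop and gel. Also glance at the unclassified reads, since a share far above the usual 10% or so suggests a barcode assignment problem.

Repeat only those three, using barcodes you haven't used in this run, on the washed flow cell if it still has several hundred pores. Aim for about 250 Mb each, giving 50× coverage. If the stocks look doubtful, fresh overnight cultures and new extractions will be quicker than rescuing them.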